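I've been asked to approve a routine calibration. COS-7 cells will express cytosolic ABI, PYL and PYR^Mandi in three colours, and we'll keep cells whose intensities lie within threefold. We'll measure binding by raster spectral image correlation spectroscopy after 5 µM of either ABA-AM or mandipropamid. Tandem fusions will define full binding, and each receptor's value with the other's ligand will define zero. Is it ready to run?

Lopsided expression would be the obvious complaint, but the threefold window covers it.

What bothers me is a zero defined by something that is still present and only said to be inactive. Hit such a thing hard and its remaining activity shows. Fibroblasts immortalised with large T supposedly lack p53 function, yet sustained DNA damage induces p53's targets, probably because the protein is only restrained.

My equivalent is a redesigned abscisic acid receptor facing a micromolar dose of its ancestral ligand. If it binds, our zero sits too high, and subtracting it will erase weak real interactions.

And PYR^Mandi does bind ABI weakly at 5 µM ABA-AM, however much we might hope that PYL outcompetes it. PYL shows nothing detectable with mandipropamid, so the error would affect only one pair. I'll send the plan back with two changes. Zero must come from unlinked fluorophores measured that day. We'll also titrate ABA-AM, expecting under 10% cross-talk around 200 nM, and confirm that enough PYL–ABI binding remains.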